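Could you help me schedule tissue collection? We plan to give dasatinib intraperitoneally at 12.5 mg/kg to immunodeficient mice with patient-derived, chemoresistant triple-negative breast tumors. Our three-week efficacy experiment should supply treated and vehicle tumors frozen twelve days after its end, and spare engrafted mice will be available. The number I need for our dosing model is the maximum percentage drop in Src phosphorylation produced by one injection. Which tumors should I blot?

Most people would inject the spare mice and collect tumors within hours, and that is the right plan for you.

After a three-week course in these models, Src and other dasatinib targets remain less phosphorylated for one to three weeks, so it is usually wasteful to pass over endpoint tissue. You, however, need the deepest effect of one injection. A tumor taken twelve days after repeated dosing cannot supply that number, whatever keeps its phosphorylation low.

Randomize mice with similarly sized tumors to one dose of drug or vehicle. Collect three to five per arm at each of several early times, such as one, two, four and eight hours. Freeze the tumors immediately and lyse them with phosphatase inhibitors. Blot for Src phosphorylated at Y419 and total Src, along with both forms of a substrate such as paxillin.

At each time, calculate percentage inhibition as 100 × (1 − mean treated phospho-to-total ratio / mean vehicle ratio). Enter the peak of that curve in your dosing model.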